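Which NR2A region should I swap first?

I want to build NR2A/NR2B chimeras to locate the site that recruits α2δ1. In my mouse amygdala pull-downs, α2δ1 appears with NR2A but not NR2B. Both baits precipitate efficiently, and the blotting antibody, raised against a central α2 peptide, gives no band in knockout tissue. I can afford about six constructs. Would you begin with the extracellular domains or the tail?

**Best answer**

Hold the order until you know that NR2B really lacks α2δ1, since every chimera depends on that difference. A central-epitope antibody can detect the pool attached to one partner and overlook the pool attached to another. Knockout validation shows that your band is authentic, but cannot show that every form is visible.

Repeat the pull-downs, adding NR1, which should be positive if assembled receptors are involved. Run each reduced eluate on replicate gradient gels with input and IgG controls, and transfer to 0.2 µm PVDF to retain the small δ1 chain. Probe separately for the α2 N terminus, δ1 and your central epitope.

If the first two consistently exceed IgG with NR2B, the association is shared, and your swaps could end up mapping antibody recognition. If all three stay negative with good NR2B capture, build the chimeras and score them with the same panel.

Evidence for this effect is sparse, and glycosylation is only a suspected cause. Check your own samples by loading equal N-terminal signals and seeing whether the central signal still differs.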